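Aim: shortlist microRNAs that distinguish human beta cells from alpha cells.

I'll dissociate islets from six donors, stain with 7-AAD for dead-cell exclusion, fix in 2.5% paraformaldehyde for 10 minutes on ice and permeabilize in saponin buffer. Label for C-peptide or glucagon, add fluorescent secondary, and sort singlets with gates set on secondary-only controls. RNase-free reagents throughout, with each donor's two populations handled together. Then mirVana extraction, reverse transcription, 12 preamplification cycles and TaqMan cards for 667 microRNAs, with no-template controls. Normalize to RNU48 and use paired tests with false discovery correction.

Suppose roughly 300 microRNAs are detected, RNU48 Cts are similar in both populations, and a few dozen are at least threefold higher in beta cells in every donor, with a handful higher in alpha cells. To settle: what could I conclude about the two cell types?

A microRNA can be lost before extraction by leaking through saponin pores, or during extraction by remaining crosslinked to protein, since mirVana includes no crosslink reversal. Both losses may be substantial and sequence dependent. However, each microRNA is compared with itself in identically treated cells, so shared losses cancel, as do reproducible reverse transcription and preamplification biases. A false hit would require threefold different recovery between two similar endocrine cell types in every donor, which is unlikely after brief, cold fixation. The likelier cost is missing scarce microRNAs.

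At sorting, noncovalently bound 7-AAD can redistribute after permeabilization and blur dead-cell exclusion. A fixable dye would be cleaner, but admitting some RNA-depleted, hormone-positive cells should mainly lower yield.

At normalization, nucleolar RNU48 may be retained better than cytoplasmic microRNAs, but that also applies to both populations. Its similar Cts, given comparable inputs, argue against a threefold reference shift.

The microRNAs passing false discovery correction therefore form a credible shortlist, with a few dozen relatively enriched in beta cells and a handful in alpha cells. The result supports distinct microRNA profiles, although it does not establish absolute abundance, function or absence from other islet cell types.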